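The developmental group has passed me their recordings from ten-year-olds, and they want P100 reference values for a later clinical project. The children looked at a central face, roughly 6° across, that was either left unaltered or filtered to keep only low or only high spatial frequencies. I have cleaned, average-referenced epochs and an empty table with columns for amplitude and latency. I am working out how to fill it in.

These waveforms arise as the sum of overlapping brain responses, so a positive component can be outweighed by a simultaneous negative one. Fine detail evokes an early occipital negativity, which is probably why small, central high-pass faces can give adults a negative peak at O1, Oz and O2 during the P100 period. If I took a maximum there, I could enter a window edge or a rebound as a reference value. Blending those channels with lateral ones would cause cancellation in just one condition.

My default will therefore be PO7 and PO8 for all images. However, the adult evidence is mixed and may not transfer to children, so I have to look first.

I will plot the three grand averages individually at Oz, O1, O2, PO7 and PO8, alongside topographies around 100 ms. A single combined trace could look positive even with one condition inverted. A channel stays only if it peaks positively for all three image types, regardless of where the differences look most impressive. O1 and O2 might pass at this age.

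Next I need one search interval that holds all the peaks with time to spare on either side. I will try 60 to 140 ms and lengthen it as the children's waveforms require. I cannot assume that the high-pass peak leads or lags, or that it is weaker or stronger, because labs disagree.

For each child, condition and channel, I will log the height and time of the highest local maximum. I will check that it precedes the N170 at P7 and P8, which falls at 130 to 200 ms in adults and may be later here. Absent peaks get a flag and a polarity check. Picks bunched at an edge mean widening the interval for everything and starting again.

Finally, I will model amplitude and latency with spatial frequency and hemisphere as within-child factors. The table will note that earlier peaks need not mean faster processing, since overlap can persist laterally.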